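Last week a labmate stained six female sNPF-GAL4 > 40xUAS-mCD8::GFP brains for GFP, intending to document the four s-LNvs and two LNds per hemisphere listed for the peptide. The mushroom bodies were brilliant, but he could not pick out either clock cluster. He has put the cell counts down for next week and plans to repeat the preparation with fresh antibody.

Fresh antibody is unlikely to help, since the bright mushroom bodies show that the cross and stain worked. This driver captures only part of the peptide's pattern. He should expect essentially no labeled s-LNvs or LNds in females, and males averaging below half a cell of each per hemisphere.

Evidence is limited to small samples of one line, so he should check both sexes, finding cells by Timeless and PDF around ZT20 before scoring GFP. If labeling stays rare, he should report that or switch drivers, without concluding that the peptide is absent.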